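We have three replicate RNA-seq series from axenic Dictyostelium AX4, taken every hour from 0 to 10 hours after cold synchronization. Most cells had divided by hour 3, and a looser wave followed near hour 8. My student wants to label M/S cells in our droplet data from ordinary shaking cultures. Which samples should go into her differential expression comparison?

She should compare hours 5–7 with hour 3 as the G2 reference, omitting hours 0–2. Although the first wave is tighter, it poorly reflects the M/S program of untreated cells. That program appears before the second wave and has faded by hour 8. Treating the samples around hour 3 as mitotic would tend to select growth genes and swap her labels.

The evidence for these hours is limited, so have her confirm them as she goes.

1. Rescale each detected gene so its normalized time course sums to 100. Assign a peak hour wherever the maximum exceeds the median by over 1.5 median absolute deviations.
2. Cluster the droplet data and extract markers (AUC above 0.8) for the cytokinesis and translation clusters.
3. Adjust the windows using hypergeometric tests of markers against peak hours, with genes common to both datasets as background.
4. Retain genes peaking in the M/S window and significantly above the reference, checking that ribosomal genes do not dominate.

High scorers probably include late-G2 cells, which a PCNA reporter would help distinguish.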